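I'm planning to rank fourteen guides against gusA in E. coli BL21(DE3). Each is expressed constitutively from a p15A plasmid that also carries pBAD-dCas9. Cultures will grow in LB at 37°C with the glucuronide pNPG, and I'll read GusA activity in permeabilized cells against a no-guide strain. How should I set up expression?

Whatever you add to switch on the repressor also goes into your reference culture. When such an addition moves the readout in the same direction as the treatment, real effects look small. Pharmacologists meet this with CLR03, a supposedly inactive analogue that harms serum-free fibroblasts at higher doses, lowering the control signal so that its active partner seems feeble.

Your addition would be arabinose, a sugar, and your target is a carbon-utilization gene. The customary 0.2% leaves GusA low even without a guide, probably through catabolite repression. Strong and middling guides would bunch together, and matching the sugar in the control wouldn't separate them.

Make no arabinose your default. As it happens, this construct leaks enough dCas9 for about 100-fold knockdown. Pilot a few guides by diluting overnight cultures 1:50 into selective LB with 1 mM pNPG and no added sugar. Grow for three hours, wash, permeabilize and assay. If pNPG raises the control roughly 100-fold and good guides largely cancel that rise, screen all fourteen that way.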